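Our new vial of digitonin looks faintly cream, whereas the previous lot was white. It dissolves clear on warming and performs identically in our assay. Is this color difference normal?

Yes, that's normal. Digitonin is extracted from foxglove, and lots range from white to off-white or cream depending on traces of plant material left after purification. Since yours dissolves clear and performs identically, carry on using it.

Note the lot number in your records. Potency can vary between lots regardless of color, so a quick comparison is worthwhile whenever you change, and you've already done that for this one.

Keep the powder dry and tightly capped. If an aqueous stock turns cloudy on standing, that is usually just digitonin coming out of solution, so warm it until clear and let it cool before use.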